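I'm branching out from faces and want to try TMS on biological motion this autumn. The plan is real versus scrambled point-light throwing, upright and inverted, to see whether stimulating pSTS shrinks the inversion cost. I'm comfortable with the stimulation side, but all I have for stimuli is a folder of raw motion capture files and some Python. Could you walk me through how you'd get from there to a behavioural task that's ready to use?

I'd build a single-interval real versus scrambled task in PsychoPy, with noise dots controlling difficulty.

- Load the files (ezc3d reads C3D), fill short gaps, low-pass filter at about 10 to 15 Hz, and reduce to 13 points: head, shoulders, elbows, wrists, hips, knees and ankles.
- Cut 20 or more throws from several actors to about 800 ms around release. Remove overall translation, project side-on, scale to about 6 degrees and resample to your refresh rate.
- Scramble by randomising each dot's mean position within the figure's bounds, preserving its motion. Rotate both versions 180 degrees for inversion.
- If you scramble timing instead, keep spare frames at both ends, draw three time offsets and assign them to each limb's three joints in a fresh random order. Shifting whole limbs can erase the inversion cost, probably because the foil still looks human and suffers from inversion too. That's uncertain for throwing, so pilot both schemes.
- Make noise from the same trajectories, matching orientation, and jitter figure position so that no single dot gives the answer.
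- Show unmasked examples, give 40 practice trials with feedback, then staircase noise to about 80% upright. Fix that level for both orientations.
- Run about 80 to 100 trials per orientation per site, orientations interleaved, and analyse d-prime.

Pilot six to eight people, looking for inverted accuracy around 65 to 70%. Near chance, any general impairment would masquerade as a smaller inversion cost. If you can't get that range, titrate each orientation separately and compare TMS effects at matched difficulty.

Finally, check pulse timing against stimulus onset with a photodiode, and pilot with control-site stimulation, since clicks and twitches can shift performance.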